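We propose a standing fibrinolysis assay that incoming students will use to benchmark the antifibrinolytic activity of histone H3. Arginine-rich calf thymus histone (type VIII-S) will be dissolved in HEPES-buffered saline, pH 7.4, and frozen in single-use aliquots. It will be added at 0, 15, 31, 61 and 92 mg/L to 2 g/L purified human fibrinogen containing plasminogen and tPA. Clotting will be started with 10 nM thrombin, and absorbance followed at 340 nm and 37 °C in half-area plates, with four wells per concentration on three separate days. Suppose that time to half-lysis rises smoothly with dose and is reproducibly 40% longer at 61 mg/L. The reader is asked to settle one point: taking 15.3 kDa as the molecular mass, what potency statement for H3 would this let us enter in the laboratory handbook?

The conversion is tempting: 61 mg/L divided by 15.3 kDa is 4.0 µM, which would give "4 µM H3 prolongs lysis by 40%". I need both the effect and its attribution to hold before writing that.

The effect looks sound. A smooth dose response reproduced on three days argues against well or day artefacts, the stock is buffered, and single-use aliquots avoid repeated thawing. Histones can change clot turbidity, but half-lysis time is referenced to each clot's own amplitude, so a higher absorbance alone would not explain the delay. Altered fibrin structure that slows lysis would be a real antifibrinolytic effect.

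Attribution is weaker. The conversion assumes that the weighed material is H3, but type VIII-S is an arginine-rich fraction of calf thymus histones. That describes a fractionation, and does not establish a single purified protein. H4 is also arginine-rich, and such preparations can contain other histones and degradation products. No composition is given here. Other histones are also strongly cationic and could contribute to the delay, so I cannot assign all the activity to H3. Even measuring the H3 percentage would only correct its concentration, without showing which component acts. Repeating the assay cannot resolve this, and students using another lot or pure H3 might get a different result despite performing it correctly.

I am confident, then, that this supports no potency statement for H3 itself, molar or otherwise. That would require a dose series with purified or recombinant H3 of verified identity. I would record the lot number and enter: "Arginine-rich calf thymus histone (type VIII-S), at 61 mg/L, prolongs time to half-lysis by 40% under these assay conditions. The contribution of H3 has not been determined."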